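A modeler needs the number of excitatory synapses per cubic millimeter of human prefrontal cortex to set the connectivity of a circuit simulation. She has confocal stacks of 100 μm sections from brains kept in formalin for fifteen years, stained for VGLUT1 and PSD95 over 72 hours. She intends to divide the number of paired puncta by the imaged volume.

Counted density equals true density multiplied by the fraction detected. Detection requires antibody, which enters from the faces and may be slowed or used up in cross-linked tissue. If only a depth d beneath each face labels, that fraction is at most 2d divided by the thickness, and the simulation will be underconnected.

Therefore renew the supply. Give new sections three 72-hour rounds of fresh primary at 1:200–1:250 and two 2-hour rounds of secondary, without retrieval or clearing. Detection also requires contrast, so reduce autofluorescence beforehand with 18–24 hours of ultraviolet light. Calculate density only after confirming that both markers label evenly with depth.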